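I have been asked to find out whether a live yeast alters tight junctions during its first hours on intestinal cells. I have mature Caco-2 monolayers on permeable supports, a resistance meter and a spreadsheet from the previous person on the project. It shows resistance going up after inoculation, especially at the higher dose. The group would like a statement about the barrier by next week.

These numbers come from passing current through everything between the electrodes, including any yeast lying on the cells. Live yeast generally lift the reading for around six hours, whether or not they cause harm. Their accumulation may explain it, although that is unproven. Junctions could be opening underneath, and I have no correction factor, so the spreadsheet cannot even tell me the barrier survived.

What I need is tracer flux. I will qualify monolayers by resistance, then add apical Lucifer Yellow at 1 mg/mL along with the yeast. I want two doses, a harmless comparison species and untreated controls. I will read basal fluorescence, F, initially and hourly for at least seven hours, exciting at 425 nm and detecting at 540 nm.

Relative flux is 100 × (treated F(t) − F(0)) / (control F(t) − F(0)). Reliably exceeding 100 means leakage, while falling below it supports tightening. Dye builds up slowly, so an early null settles nothing. Before blaming junctions, I must also check cell death, ZO-1 and occludin. For now, I will report their state as undetermined.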